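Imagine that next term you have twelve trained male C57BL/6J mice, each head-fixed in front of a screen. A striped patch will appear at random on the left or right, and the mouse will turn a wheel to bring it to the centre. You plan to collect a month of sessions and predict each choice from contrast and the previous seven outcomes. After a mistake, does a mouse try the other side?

Fit all those trials together and your mice will appear to repeat mistakes, probably because they sometimes stop attending and stick to one side. Engaged trials lean toward switching. So separate them first. A GLM-HMM, which infers hidden states from choices, is a workable tool, and the state with the steep psychometric curve is the engaged one. Refit within each state and show those weights beside the pooled ones. Splitting could itself create switching, so put simulated state-switching mice without history effects through the same steps. Claim switching only if your animals exceed them.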